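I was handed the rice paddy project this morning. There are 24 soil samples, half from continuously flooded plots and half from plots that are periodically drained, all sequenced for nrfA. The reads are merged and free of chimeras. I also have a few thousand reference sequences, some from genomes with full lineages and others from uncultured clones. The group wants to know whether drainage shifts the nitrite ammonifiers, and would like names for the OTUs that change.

Most people would start by training a Bayesian classifier on those lineages as downloaded. But nrfA has at least eighteen clades, and they cut across organismal taxonomy. Close matches would vote for different phyla, and I could be left with a list of unclassified Bacteria.

My main job, then, is relabeling the references. I'll place each gene copy on a protein tree with published clade members, never guessing from the organism's name, and leave doubtful ones unassigned. Clones inside clades stay, with empty ranks padded, since they may be my closest matches. Every rank gets its clade, from `CladeX_Bacteria;CladeX_Phylum;` down to `CladeX_Genus;`. That lets votes agree on a clade despite disagreeing on its host.

I'll make 97% OTUs with OptiClust, because greedy merging could blur both names and the drainage effect, and repeat PERMANOVA on the full table over ten rarefactions.

I'll try classify.seqs at cutoff 50 and report clade plus deepest supported taxon. Improved accuracy isn't established, so I need held-out references to settle the cutoff, and tree placements for the key responders.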